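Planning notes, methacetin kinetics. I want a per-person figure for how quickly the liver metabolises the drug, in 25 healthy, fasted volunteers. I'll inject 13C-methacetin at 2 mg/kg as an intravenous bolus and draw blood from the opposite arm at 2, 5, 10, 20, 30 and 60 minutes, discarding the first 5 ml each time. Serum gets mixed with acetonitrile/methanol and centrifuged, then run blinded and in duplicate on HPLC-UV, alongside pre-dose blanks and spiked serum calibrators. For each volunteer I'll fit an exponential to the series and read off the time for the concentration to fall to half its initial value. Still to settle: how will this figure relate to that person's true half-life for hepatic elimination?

The figure will probably be substantially shorter than the true elimination half-life, by a factor that differs between volunteers. It cannot stand as a per-person measure of liver metabolism.

The reason is that the first halving after a bolus happens while the drug is still distributing. Methacetin is small and moderately lipophilic, so it leaves blood readily for tissues. For distribution to be negligible, it would have to be nearly complete by the 2-minute sample, or slow compared with hepatic removal. Neither is likely, since equilibration with muscle and fat takes many minutes or longer.

As a rough check, liver blood flow is about 1.5 litres per minute. If the drug spreads through something like 40 litres, even complete extraction gives a half-life of around 18 minutes. A halving within a few minutes would therefore owe much to tissue uptake. The liver does contribute from the outset, but a single exponential merges the two processes and is dominated by the high early concentrations. Differences in cardiac output and body composition will then look like differences in metabolism. Blanks, duplicates and calibrators secure the concentrations but cannot tell where the drug went.

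Changes to make: keep the early draws, add samples at roughly 45, 90, 120 and 180 minutes, and pilot whether HPLC-UV can quantify the tail. Fit a two-compartment model with suitable weighting and report distribution and terminal half-lives separately. Since terminal half-life also depends on distribution volume, use clearance, calculated as dose divided by the total area under the curve, as the main per-person figure. It approximates hepatic clearance provided elimination elsewhere is minor, and for this highly extracted drug it will reflect liver blood flow as well as enzyme activity. Measuring the paracetamol formed would give a supporting check on metabolism.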